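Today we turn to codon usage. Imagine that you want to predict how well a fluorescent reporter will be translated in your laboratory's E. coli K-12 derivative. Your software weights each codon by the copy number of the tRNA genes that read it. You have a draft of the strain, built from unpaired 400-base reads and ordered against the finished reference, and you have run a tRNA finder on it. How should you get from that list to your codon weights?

First, expect that list to hold only about 46 of the 86 genes. Where a tandem array breaks the assembly, you usually lose every gene in it, and most tRNAs in ribosomal RNA operons disappear too. So a well-supplied codon can look as though nothing reads it. Doubling the counts won't fix such uneven losses, and neither will extra coverage. Align your draft to the reference, find the arrays and operons at contig breaks, and use the reference copy numbers there, marking them as assumed. Then calculate your weights. To confirm those loci, get reads that span them.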